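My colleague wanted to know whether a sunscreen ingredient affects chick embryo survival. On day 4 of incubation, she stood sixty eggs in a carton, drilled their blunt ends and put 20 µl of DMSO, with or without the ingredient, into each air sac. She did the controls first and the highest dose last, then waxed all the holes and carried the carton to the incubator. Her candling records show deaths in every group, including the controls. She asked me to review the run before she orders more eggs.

The most important change is to seal each egg and lay it on its side within seconds of dosing, before touching the next.

At day 4 the embryo floats on top of the yolk. In a standing egg, that puts it just beneath the air sac, where it probably meets concentrated DMSO. Laying the egg down moves it away. Even a few minutes upright reportedly increases mortality, and her controls waited longest, so this run cannot separate the ingredient's effect from handling.

I recommend repeating it as follows.

1. Incubate the eggs horizontally at 37.5°C and 60% humidity, and put a rack on the bench that holds them sideways.
2. Candle them, mark the air sacs and randomise the viable eggs, interleaving the treatments.
3. Prepare labels, molten paraffin and solutions first. Concentration in µg/µl is dose in µg/g times egg mass in grams, divided by volume in µl. Giving 2 µg/g to a 60 g egg in 20 µl requires 6 µg/µl.
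4. Pick up one egg, disinfect the blunt end, drill over the air sac and deposit 20 µl on the inner shell membrane without piercing it.
5. Seal it and lay it down immediately. Write notes afterwards.
6. Return the eggs to random incubator positions, still horizontal, and turn them every six hours.

The warning comes from laboratory experience, and neither the size of the effect nor its cause is confirmed. She should first compare vehicle-injected with uninjected eggs, candling over the following days. Losing up to about a tenth by day 18 is reasonable. If vehicle losses are much greater, she should check time upright and membrane damage, then try less volume.

Finally, before calling the ingredient harmless, she should measure it in plasma or tissue from a few embryos per dose.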